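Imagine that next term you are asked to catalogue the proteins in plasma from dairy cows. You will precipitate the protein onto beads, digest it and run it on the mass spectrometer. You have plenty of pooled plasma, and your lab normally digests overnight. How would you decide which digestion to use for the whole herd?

Most people pick whichever digest leaves the fewest missed cleavages, but that ignores every protein they failed to detect. With cultured cells extracted by butanol/acetonitrile onto silica, rapid trypsin at 60 °C leaves more missed cleavages than room-temperature overnight digestion, yet identifies about 25–30% more proteins.

For plasma, that isn't established. So run equal-input replicates through your usual digest and the complete rapid protocol: heat-stable enzyme at 1:25, its own buffer, one hour. Switch if identifications and sequence coverage improve beyond replicate scatter. If depth is similar, let time and cost decide.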